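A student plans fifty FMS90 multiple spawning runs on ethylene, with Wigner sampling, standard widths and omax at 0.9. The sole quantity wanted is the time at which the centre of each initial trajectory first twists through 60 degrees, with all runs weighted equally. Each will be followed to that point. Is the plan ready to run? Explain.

Model answer: The plan gives an extreme value to a threshold shared by opposing tests, which can exclude useful candidates. In FMS90, a child must overlap its parent by more than omax at spawning, yet overlap existing functions by less than omax after back-propagation. Values near 0.9 or 0.1 can therefore slow population transfer, which is why population studies use 0.4–0.6.

To bias a result, however, the missing children must affect the quantity measured. Each initial trajectory's centre moves classically on its own surface, whatever is spawned from it. Its amplitude may change, but amplitudes do not enter this analysis. The student should run the plan as written and record the twisting times.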